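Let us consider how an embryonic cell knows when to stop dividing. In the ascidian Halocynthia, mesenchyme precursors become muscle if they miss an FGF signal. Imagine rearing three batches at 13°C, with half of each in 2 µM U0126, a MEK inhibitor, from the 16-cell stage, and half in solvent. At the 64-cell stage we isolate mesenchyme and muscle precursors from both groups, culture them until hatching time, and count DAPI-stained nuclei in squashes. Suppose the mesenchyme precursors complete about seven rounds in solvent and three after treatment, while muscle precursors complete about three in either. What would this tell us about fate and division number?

We would conclude that division number is tied to the fate a cell adopts. Precursors that receive the FGF signal divide about seven times, giving roughly 128 cells, whereas those denied it follow the muscle schedule and stop at about eight.

We might wonder whether U0126 simply suppresses division, since MEK supports proliferation in many cell types. If it were generally slowing or poisoning the cell cycle, however, we would expect the muscle precursors to lose divisions too. They receive the same dose for the same time and still complete their three rounds. Moreover, the treated mesenchyme precursors stop at just the number characteristic of muscle, the fate we know they take without the signal. A general toxic effect would have no reason to spare one lineage and bring the other to exactly that value.

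We can therefore read the loss of four rounds, a sixteenfold fall in cell number, as part of the switch to muscle. The induction that selects a cell's tissue type also sets when it stops dividing.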